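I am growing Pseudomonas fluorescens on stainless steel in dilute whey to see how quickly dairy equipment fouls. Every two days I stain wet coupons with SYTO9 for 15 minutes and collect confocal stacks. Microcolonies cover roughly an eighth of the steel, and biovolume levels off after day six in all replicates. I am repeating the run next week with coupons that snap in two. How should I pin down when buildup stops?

Your repeat first needs to test whether buildup stops at all. Dye may label just the outside of larger microcolonies, leaving more biomass uncounted as they grow. That can happen in thin, sparse water biofilms, although you must check it for your organism. Replicates would all share the error.

Beforehand, try longer or stronger staining on mature coupons until the centres gain no more signal. Include sterile, whey-exposed steel to watch the background. This adjustment may not cure the problem, so keep an independent measurement throughout.

On each sampling day, image one half and view vertical sections in both directions through its largest colonies. Strip the matching half by about three minutes of sonication, scraping, and rinsing. Pool the liquid, count cells by flow cytometry, and measure cellular ATP as total minus 0.1 µm filtrate ATP. Express both as concentration × pooled volume ÷ stripped area. Check for surviving clumps, which depress counts.

Dark cores with rising counts and ATP point to a false plateau. In that case, date the end of buildup from when those two measurements flatten.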